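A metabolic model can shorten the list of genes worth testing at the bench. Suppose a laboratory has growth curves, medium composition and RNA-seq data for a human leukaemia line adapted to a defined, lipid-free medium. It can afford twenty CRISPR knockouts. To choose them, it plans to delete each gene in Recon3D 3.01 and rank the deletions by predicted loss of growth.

Repair the baseline before ranking deletions. This model cannot synthesise its generic phospholipid acyl groups, so closing sinks abolishes growth. Leaving the default triglyceride sink open supplies nonexistent fat, which can make fatty acid synthesis genes look dispensable.

Close sinks and demands, and permit only medium and oxygen uptake. In the cytosol, add stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, then Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Confirm donor synthesis, growth, and no ATP or carbon production without uptake. The proportions are assumed, so test lipid-related hits experimentally.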